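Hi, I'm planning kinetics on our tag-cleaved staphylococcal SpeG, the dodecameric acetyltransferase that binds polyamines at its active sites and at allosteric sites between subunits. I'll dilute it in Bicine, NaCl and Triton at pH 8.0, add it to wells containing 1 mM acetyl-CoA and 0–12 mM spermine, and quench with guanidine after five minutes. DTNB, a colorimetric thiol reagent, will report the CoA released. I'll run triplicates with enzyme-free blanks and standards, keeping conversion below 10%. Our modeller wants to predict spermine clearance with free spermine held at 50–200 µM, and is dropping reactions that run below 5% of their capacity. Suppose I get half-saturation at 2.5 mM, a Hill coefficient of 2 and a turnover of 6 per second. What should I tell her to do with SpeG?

Taken at face value, your fit puts SpeG at about 0.04% of capacity at 50 µM spermine and 0.6% at 200 µM, so she would drop it. But each rate is really accumulated CoA divided by five minutes. It equals the sustained rate she needs only if the enzyme is equally active throughout.

Background acetyl-CoA hydrolysis is covered by your blanks, and low conversion limits depletion and product inhibition. DTNB cannot inhibit the reaction when it reads a quenched sample. None of these looks able to hide the eightfold increase needed to reach her cutoff.

The enzyme's starting state could. You dilute it without polyamine and start the clock when it first meets spermine. Since spermine binds between subunits, it may drive a slow rearrangement or assembly into the active form. High concentrations could do that in seconds, while low ones take many minutes. Your endpoint would then give a reproducible sigmoid with an inflated half-saturation, easily mistaken for equilibrium cooperativity. Her enzyme sees spermine continuously and would have finished activating. I don't know that your SpeG has such a lag, but a single time point cannot exclude it.

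Would it be large enough? With a Hill coefficient of 2, half-saturation need only fall from 2.5 to about 0.87 mM to reach 5% at 200 µM. A threefold shift is plausible. Your low points offer little reassurance, because if the fastest wells release under 100 µM CoA, the same enzyme concentration releases less than 1 µM in her range, around DTNB's practical detection limit.

Tell her to keep SpeG provisionally. Run time courses at 50 and 200 µM spermine and a saturating reference, with and without an hour's preincubation at that same spermine concentration. Start with acetyl-CoA, and sample long enough to get measurable product within your conversion limit. If the settled rates agree and stay below 5% of capacity, she can drop it under her rule. If activation lifts them above that, she should keep it and use those rates.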